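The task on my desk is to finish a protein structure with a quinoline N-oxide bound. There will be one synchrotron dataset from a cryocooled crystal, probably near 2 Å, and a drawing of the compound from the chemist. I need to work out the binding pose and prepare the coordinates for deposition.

Normally I would restrain the ligand to the drawing, but that could give me a tidy model of the wrong isomer, because this oxygen can appear on a ring carbon. So I will first calculate a difference map with the site emptied of ligand and waters, and exclude a ring flip. Oxygen density touching nitrogen means N-oxide, and density 1.2–1.4 Å off a neighboring carbon means migration. An unclear map leaves the drawing standing, with the doubt recorded. My deposition will follow the density and list both the compound supplied and the one built.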